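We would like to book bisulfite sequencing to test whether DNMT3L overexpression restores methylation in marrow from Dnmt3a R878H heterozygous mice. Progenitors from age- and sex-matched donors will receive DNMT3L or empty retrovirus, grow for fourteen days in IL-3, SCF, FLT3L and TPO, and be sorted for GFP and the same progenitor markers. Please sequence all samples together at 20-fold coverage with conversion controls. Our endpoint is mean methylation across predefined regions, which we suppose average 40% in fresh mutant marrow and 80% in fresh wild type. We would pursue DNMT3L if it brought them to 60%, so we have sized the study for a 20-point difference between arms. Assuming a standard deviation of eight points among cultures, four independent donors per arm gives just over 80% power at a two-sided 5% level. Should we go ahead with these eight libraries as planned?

The power calculation is correct for a 20-point difference with a standard deviation of eight. Twenty-fold coverage is ample for a mean across many regions, and joint sequencing with conversion controls limits technical bias. Matching donors and sorting on the same markers also reduce the risk of comparing different cell types.

The weaker link is the origin of those 20 points. They are the distance from fresh mutant marrow, at 40%, to the target of 60%, yet no fresh marrow enters the comparison. The control cells will have been transduced and driven to divide in cytokines for fourteen days. Heterozygous R878H cells retain some DNMT3A activity and also have DNMT3B, so these regions could gain methylation without added DNMT3L. Imperfect maintenance could instead lower it, and selective outgrowth could shift it either way. Sorting for progenitor markers would undo none of this.

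The empty vector remains the right control, but its unknown level determines whether the study is large enough. If it rose to 50% while DNMT3L reached the desired 60%, four donors per arm would have only about a one-in-three chance of detecting the difference. A culture meeting the stated target would then probably yield an inconclusive test, and half its apparent restoration would be due to culture alone. DNMT3L might add a full 20 points on top of any drift, but that is a further assumption, and it becomes less safe as methylation approaches the wild-type level.

Nothing supplied establishes the size or direction of this drift, and it may prove small. However, even five points would cut power to roughly 60%, and measuring it costs a few weeks and much less than eight libraries.

The booking should wait for a small pilot comparing fresh mutant progenitors with sorted, day-fourteen empty-vector cells from the same donors, using targeted bisulfite assays at representative regions. A baseline near 40% would justify the eight libraries, while a shifted one would require resetting the target difference and donor number first.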